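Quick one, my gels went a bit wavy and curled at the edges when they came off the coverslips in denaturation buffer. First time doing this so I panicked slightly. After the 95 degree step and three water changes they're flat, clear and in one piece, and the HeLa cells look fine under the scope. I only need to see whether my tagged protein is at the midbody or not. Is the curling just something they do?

Yes, that's normal. The gel starts swelling as it lifts off, and the free edges swell before the part still stuck to the glass, so it curls until everything catches up. Flat, clear, intact gels with good-looking cells are just what you want, so carry on.

For the midbody, co-stain for tubulin to find the bridge between daughter cells, and take a short z-stack so you don't miss it. Antibodies can leave a dark gap at the dense centre, so look at the flanks too, and include untagged cells as a control. If your tag is a fluorescent protein, use an antibody against it, because the 95 degree step destroys its fluorescence.

Blotting off excess water and mounting cell side down on a poly-lysine coverslip will stop the gel drifting.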